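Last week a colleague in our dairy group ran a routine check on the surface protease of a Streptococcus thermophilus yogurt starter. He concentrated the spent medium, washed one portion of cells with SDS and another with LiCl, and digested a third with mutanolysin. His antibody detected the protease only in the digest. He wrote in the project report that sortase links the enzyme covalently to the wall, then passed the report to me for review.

The bench work is sound, but the conclusion should read "firmly associated with the wall." Nothing here tests sortase. Cells that have none can still retain a protein through growth, detergent and salt, then surrender it when their peptidoglycan is cut apart.

I recommend altering the protease's sorting motif, or removing every sortase gene, and blotting each fraction next to the parent's from equal amounts of cells. Protease newly appearing in medium or washes would support anchoring, even if the digest band persists. Should the strains look alike, his covalent claim will need chemical evidence of the linkage.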